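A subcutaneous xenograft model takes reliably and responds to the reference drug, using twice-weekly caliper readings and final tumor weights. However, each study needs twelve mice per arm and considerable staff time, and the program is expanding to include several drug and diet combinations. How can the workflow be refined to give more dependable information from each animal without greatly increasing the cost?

I would add histology to the tumors you already collect and analyze the full growth curves. Calipers and weight count necrosis and fluid as tumor, so one central H&E section, scored blind in QuPath, can reveal responses that both miss. Multiply viable fraction by drained weight to estimate viable burden, and freeze a piece for drug levels or target engagement.

If you pair fish oil with an ACOX1 inhibitor, and possibly other lipid metabolism drugs, cancer cells can die without the tumor shrinking. For those studies, make viable burden the primary endpoint, scoring non-necrotic, pan-keratin-positive carcinoma cells across whole sections.

Randomize by volume at about 100 to 150 mm3 and fit log volumes with a mixed model, which usually gives more precision than comparing final sizes. Keep one blinded operator per study, with calipers that send readings directly to a spreadsheet to save time.

Run drugs and diets as factorial experiments with shared concurrent controls. Diet is delivered by cage, so use several cages per arm and include cage in the analysis. Before cutting numbers, resample your old data to see whether eight or ten mice would have sufficed, remembering that interactions need more animals than main effects.

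Bilateral tumors can help when variation is mostly between implants, although they aren't independent replicates and they increase burden. Ultrasound is worth the time mainly for cystic or irregular tumors.

Try the changes in your next reference drug study, or on archived blocks, and keep those that improve separation between the groups.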